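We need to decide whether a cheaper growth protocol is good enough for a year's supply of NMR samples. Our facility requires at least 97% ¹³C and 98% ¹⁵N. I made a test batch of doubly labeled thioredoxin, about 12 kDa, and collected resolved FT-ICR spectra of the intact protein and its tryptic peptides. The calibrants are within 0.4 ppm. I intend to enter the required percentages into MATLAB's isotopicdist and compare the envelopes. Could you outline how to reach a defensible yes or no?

What catches my eye is that you would be running isotopicdist near full enrichment with only its abundances changed. It is designed for natural abundance, and this use can displace peaks by more than about 15 ppm for proteins and 5 ppm for peptides, dwarfing your instrument's error. Those sizes rest on little evidence and the cause is unconfirmed, so don't rely on a fixed offset or a wider Fourier window.

First, switch to a direct centroid calculator such as emass. To write your own, combine atomic distributions successively. At each nominal mass, sum over contributing pairs with probabilities p and q to get abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P, pruning negligible terms.

Second, validate it. Starting from the unlabeled monoisotopic mass, add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen. A 100% simulation should land well within 1 ppm of that value. At your working enrichment, its mean mass should equal the sum of the abundance-weighted atomic masses.

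Third, compare with your measured peaks. Given your calibration, a gap of many ppm should send you back to the simulator first.

Fourth, search a grid of both enrichments extending comfortably below your thresholds, refining to 0.1 percentage point. Normalize both patterns to a maximum of 100, match within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²]. The isotope shifts differ by only 6.3 mDa, so a 2–5 ppm tolerance could let good carbon labeling conceal poor nitrogen labeling. If you cannot hold 1 ppm, measure one enrichment independently and fit the other.

Fifth, inspect the surface for a compact well below about 10, distrusting edge minima. Favor large, intense peptides, since weak signals can converge falsely and small peptides constrain nitrogen poorly.

Finally, approve the protocol if both enrichments clear their thresholds. If excess width or a low-mass tail suggests mixed labeling, report ranges and withhold approval if either extends below its threshold.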